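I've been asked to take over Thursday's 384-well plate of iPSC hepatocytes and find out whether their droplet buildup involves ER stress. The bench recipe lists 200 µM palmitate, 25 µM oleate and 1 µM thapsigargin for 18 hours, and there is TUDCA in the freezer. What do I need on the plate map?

I mainly need less palmitate. TUDCA's lipid-lowering effect is present at 0–50 µM and completely hidden at 200 µM, so copying the recipe invites a misleading negative.

I'll map 0 and 50 µM, keep the oleate and thapsigargin, and add 500 µM TUDCA or vehicle first. I can live with a third to half of the signal. Each load gets albumin-matched, fatty-acid-only neighbors to show thapsigargin's increment. If lipid drops, I'll book a pathway knockdown, and write "ER stress" only if that cuts both lipid and stress markers too.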